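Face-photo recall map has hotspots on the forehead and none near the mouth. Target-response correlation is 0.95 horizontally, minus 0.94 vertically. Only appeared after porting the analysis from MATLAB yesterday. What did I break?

You have almost certainly flipped the y axis of the responses relative to the targets. A correlation of minus 0.94 means recall is accurate but mirrored, and the forehead hotspots are probably your missing mouth responses. A display setting alone can't change that correlation, so look at the coordinates first.

- Most likely, a conversion was dropped or applied twice. Images and most screen coordinates run downward from the top left, while ordinary plots and some experiment software, including PsychoPy, run upward. Look in the MATLAB code for something like height minus y, or a sign change, and make sure the port does it exactly once. For zero-based pixels the flip is H - 1 - y, where H is the image height. For centred, upward pixel coordinates, the image row is about H/2 - y.
- If you extract positions from a matrix or binned map, a flipud may have been lost or added before that step. Match the original's row order.
- There may also be a separate flip in the overlay. MATLAB's imagesc and Matplotlib's imshow both put the first row at the top by default, but axis xy, origin="lower" or the order of the extent limits can reverse that. Use the same convention for the photo and the map.

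The quickest check is to take one trial with a target near the mouth and print the target and response y values after each step in both versions. The first disagreement is your bug. Across trials, target y plus response y should currently be roughly constant, and that constant tells you what the flip used: near zero means a sign change, while the image or screen height means a reflection using that height.

Fix it once, where the data are loaded. The vertical correlation should become plus 0.94, but also check that the mean error matches MATLAB's, since correlation won't reveal a leftover offset, such as the one pixel indexing difference. Until the two agree, use the MATLAB output and regenerate anything made since the port.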